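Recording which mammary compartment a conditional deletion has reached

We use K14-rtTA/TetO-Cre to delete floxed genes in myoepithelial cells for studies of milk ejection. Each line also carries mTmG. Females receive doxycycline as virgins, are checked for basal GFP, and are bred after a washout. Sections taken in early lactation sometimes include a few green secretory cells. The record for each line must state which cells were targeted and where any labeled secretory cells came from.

Breed never-induced females alongside every cohort, and record small luminal clones as probable driver leak unless they exceed that background. This driver can act in luminal cells during pregnancy without doxycycline, so the virgin check cannot certify specificity at lactation.

1. Match the controls for full genotype, parity and day of lactation. Cre-negative or unmated animals cannot reveal recombination caused by the driver during pregnancy.
2. Count luminal clones per epithelial area, noting their sizes and the labeled luminal fraction. The leak is only thinly documented, so there is no standard rate to borrow.
3. Average across mice and subtract the control mean from the induced mean. Only the remainder is attributable to doxycycline, and it may include luminal cells labeled during dosing.
4. Inspect neighboring basal cells. If none is green, a luminal event is more likely. Do not rely on negative K14 staining, because brief Cre expression leaves a permanent mark.
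5. Test sorted green luminal cells for the deleted allele if luminal loss would affect your conclusion. The reporter and the target gene need not recombine together.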